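A pharmacologist who reads that a mutation uncouples a receptor will expect a flat response. But overexpress one such adrenaline receptor and you get a sizeable calcium signal. Little of it reaches the cell surface, and amplification probably makes that little go a long way.

A biochemist similarly trusts a filter to remove an enzyme that converts sugars into one another. Traces apparently get past and keep working, so a second enzyme seems to consume sugars it never accepts. Both researchers have mistaken "much less" for "none". Now try a case from microbiology.

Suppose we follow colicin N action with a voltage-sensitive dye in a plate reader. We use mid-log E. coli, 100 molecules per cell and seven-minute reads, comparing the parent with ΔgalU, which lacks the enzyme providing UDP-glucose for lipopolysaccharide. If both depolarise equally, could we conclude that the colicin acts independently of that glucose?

We have interfered with a feedstock and never measured the finished product, and scraps of product can sustain a sensitive process. Any glucose-bearing lipopolysaccharide would be our few surface receptors, or our enzyme in the filtrate. It could make a necessary sugar appear optional.

For the dye, that is a suspicion. For potassium efflux, we know that the supply mutant ΔgalU responds almost fully, probably through residual receptor, while the transferase mutants ΔwaaG and ΔwaaF do not respond. Growth assays blur that distinction, so a control's credentials don't transfer between readouts. Put both transferase mutants on your plate, with and without colicin, in three independent runs. If glucose is required, they should match their untreated wells. Then examine the ΔgalU lipopolysaccharide for what remains.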